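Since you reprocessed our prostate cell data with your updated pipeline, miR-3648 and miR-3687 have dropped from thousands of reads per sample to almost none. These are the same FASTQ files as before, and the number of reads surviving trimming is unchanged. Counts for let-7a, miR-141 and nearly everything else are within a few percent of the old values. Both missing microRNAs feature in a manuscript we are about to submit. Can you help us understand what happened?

The likeliest explanation is that the updated pipeline removes these reads as ribosomal RNA. Both miR-3648 and miR-3687 lie within the 5′ external transcribed spacer of the 45S pre-rRNA, so a filter containing that sequence would remove both while sparing other microRNAs. Alternatively, a new genome build or stricter multimapping rule may be discarding them because they match many rDNA copies. Older assemblies omit most of these, whereas T2T-CHM13 has about 200. A changed annotation is also worth checking.

We can distinguish these by tracing the previously assigned reads from one sample through the new pipeline. That will show whether they are lost at filtering, alignment or counting, and we can then count them separately, with multimappers retained and the rRNA filter off.

Please hold the submission until then, because the old counts may represent pre-rRNA fragments. The spacer is transcribed, but whether it supplies mature microRNAs is disputed. We'll look for a dominant product near 22 nt with a consistent 5′ end, standing clearly above the surrounding spacer. Ragged reads that track the rest of the spacer would point to rRNA transcription or processing, which matters here because androgen signalling and MYC both stimulate rRNA synthesis.

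To retain them as microRNAs, you would want evidence of Argonaute loading or Dicer dependence, and public AGO CLIP data are a quick start. Loading is the better test, as spacer-derived small RNAs may bypass Dicer. qPCR alone won't settle it, since it can amplify the same fragments. Otherwise, describe them as rDNA-matching small RNAs and revisit any targeting claims. Either way, check any claim tying them to a single annotated gene, since identical reads cannot distinguish the copies.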